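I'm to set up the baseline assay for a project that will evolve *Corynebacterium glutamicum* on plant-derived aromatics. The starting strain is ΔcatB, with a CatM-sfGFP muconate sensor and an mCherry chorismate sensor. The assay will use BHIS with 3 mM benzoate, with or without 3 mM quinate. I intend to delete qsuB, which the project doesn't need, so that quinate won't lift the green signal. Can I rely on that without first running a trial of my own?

Yes, I can. This host, medium and sensor, with 3 mM of each compound, are just the conditions in which the deletion is known to abolish the enhancement. It also leaves the response to benzoate alone similar, so I keep my readout.

Keeping qsuB and subtracting a quinate blank would fail. Quinate has no known route to muconate, so that blank should read as background, yet as little as 0.1 mM increases the response to benzoate. The excess only shows in a mixture, where (F_both − F_quinate)/(F_benzoate − F_none) rises above 1, with F being per-cell fluorescence. That is the ratio I would measure for a new medium or substrate pair. For this job, I can go straight to the work.

1. I'll delete qsuB in the ΔcatB strain and confirm the genotype.
2. I'll dilute overnight BHIS cultures 100-fold and grow them at 30°C to an OD600 near 0.6.
3. I'll put 180 μL of culture and 20 μL of tenfold substrate stock in each deep well, with replicates and uninduced blanks. The plates will shake at 1000 rpm and 30°C for about 16 hours.
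4. I'll dilute about 30-fold in PBS and run the cytometer at 488/530 nm for green and 561/610 nm for red. I'll log density too, since benzoate above roughly 1 mM can depress both density and signal.
5. I'll make a fresh chorismate calibration in the deletion strain. This is the step I mustn't skip, because losing qsuB increases that sensor's response to quinate, and the old red curve will no longer fit.
6. When evolved clones arrive, I'll use brightness to pick candidates and LC-MS to decide which make more muconate.

I'll start the deletion this week and book the cytometer for the baseline and the new red curve.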